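Single-stranded gaps behind a DNA replication fork become scarcer in cells given mirin. That is awkward, because mirin is used simply to protect reversed forks from degradation. The gaps belong to a competing pathway, and the drug may be steering forks toward reversal, inflating the apparent amount of degradation.

Ivermectin poses a related problem in sleep research. It silences neurons fitted with an engineered channel, but at high doses it also reduces sleep in mice lacking a functional one. With either drug, treated minus untreated includes an action that the experimenter never intended.

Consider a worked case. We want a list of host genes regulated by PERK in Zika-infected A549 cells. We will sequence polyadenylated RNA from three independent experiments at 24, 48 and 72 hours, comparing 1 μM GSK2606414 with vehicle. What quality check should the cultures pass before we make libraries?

Every entry on the list will rest on a single pharmacological contrast, which cannot tell the intended pathway from others that shift with it. PERK corresponds to fork degradation or the silenced neurons, and the stress sensor IRE1α to the unintended route. Genes that respond to IRE1α could thus be catalogued as PERK targets.

The sleep experiment can be rescued by an intermediate dose, but here titration does not pull the effects apart. GSK2606414 partly lowers IRE1α phosphorylation at 48 and 72 hours, though not at 24. Whether this reflects off-target inhibition or crosstalk is unknown.

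Prepare a matching lysate for every RNA sample, and blot PERK, phospho-IRE1α and total IRE1α. Look for loss of PERK's slower band, and compare the phosphorylated fraction of IRE1α between drug and vehicle. Neither ATF4 protein nor spliced XBP1 reads can replace this, because both decline while sensor phosphorylation persists. Where both sensors are affected, label the genes drug-sensitive until PERK depletion or an unrelated inhibitor confirms them.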